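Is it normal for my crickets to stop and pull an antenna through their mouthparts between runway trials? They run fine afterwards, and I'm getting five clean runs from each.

Yes, that's normal antennal grooming. Crickets draw each antenna through their mouthparts to keep its sensory hairs clean, and often do so after being handled. With five clean runs from each animal, there's no reason to change anything. Just let them finish before starting the next trial, so a grooming pause doesn't get counted as a slow start.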